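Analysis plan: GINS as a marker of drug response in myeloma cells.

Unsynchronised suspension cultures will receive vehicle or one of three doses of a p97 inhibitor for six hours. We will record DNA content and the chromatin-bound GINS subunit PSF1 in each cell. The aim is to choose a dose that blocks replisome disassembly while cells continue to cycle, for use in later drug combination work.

The share of cells in each phase reflects that phase's relative duration, so slowing all phases equally changes none of the shares. Because p97 inhibition appears to act this way, an unchanged DNA profile will not qualify a dose.

The primary criterion will be DNA gained by cells marked before dosing. Parallel cultures will receive 10 µM EdU for 20 minutes, followed by baseline sampling, washout and treatment. We will sample at three hours, six hours and the pilot-determined time when controls complete S phase, staining for EdU, DNA and phospho-histone H3.

Position will be defined in undivided EdU-positive cells as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). We will report its change from baseline and the labelled fractions at 4N and back in G1. A run will count only if vehicle cells advance. Secondary measures will be mitotic fraction and endpoint EdU incorporation in separate cultures.

A dose will qualify if PSF1 persists in G2 while progression and synthesis match vehicle. Where cells lag, PSF1 will be reported as potentially including both stalled and terminated replisomes. It is possible that no dose will qualify.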